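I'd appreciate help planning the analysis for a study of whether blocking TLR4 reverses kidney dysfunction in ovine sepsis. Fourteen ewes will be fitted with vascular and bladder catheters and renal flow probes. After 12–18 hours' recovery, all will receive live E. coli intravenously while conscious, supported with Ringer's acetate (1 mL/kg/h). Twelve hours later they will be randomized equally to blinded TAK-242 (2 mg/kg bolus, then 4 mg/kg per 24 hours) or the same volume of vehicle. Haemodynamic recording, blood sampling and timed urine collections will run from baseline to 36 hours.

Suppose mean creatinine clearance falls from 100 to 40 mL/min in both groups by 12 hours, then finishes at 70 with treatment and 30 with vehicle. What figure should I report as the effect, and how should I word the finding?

Creatinine clearance was developed in people with fairly stable kidney function. It relies on creatinine being mostly filtered, on complete urine collection, and on a plasma value that represents the collection period. Septic ewes meet these conditions reasonably well. Tubular handling makes clearance an approximation of filtration, but is unlikely to produce a more than twofold difference between groups. Plasma creatinine will be changing, which would undermine an estimate from plasma alone. Here, however, excretion is measured through bladder catheters, so pairing each collection with midpoint or bracketing plasma samples accounts for altered production and dilution by fluids.

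TAK-242 might also affect renal function or circulation independently of infection, and there is no uninfected, treated group to test this. To explain the result, though, it would have to add 40 mL/min to the clearance of a failing kidney by an unrelated route. An inhibitor of TLR4 signalling has no obvious means of doing so, and the pressure and renal flow recordings would reveal any large circulatory contribution. Suppression of the septic response is much the likelier explanation.

The effect to report is the between-group difference at 36 hours, 40 mL/min (70 versus 30). Comparing changes from randomization gives the same figure, a gain of 30 against a loss of 10. Its confidence interval should come from a model adjusting for each ewe's 12-hour clearance. Because clearance rose after dysfunction was established but remained below baseline, the finding is a partial reversal.

Suitable wording would be: "In ewes with E. coli sepsis, TAK-242 started at 12 hours partially reversed the fall in creatinine clearance. From a baseline of 100 mL/min, clearance fell to 40 in both groups, then recovered to 70 with treatment and declined to 30 with vehicle by 36 hours (difference 40 mL/min, 95% CI [lower to upper]; seven ewes per group)."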